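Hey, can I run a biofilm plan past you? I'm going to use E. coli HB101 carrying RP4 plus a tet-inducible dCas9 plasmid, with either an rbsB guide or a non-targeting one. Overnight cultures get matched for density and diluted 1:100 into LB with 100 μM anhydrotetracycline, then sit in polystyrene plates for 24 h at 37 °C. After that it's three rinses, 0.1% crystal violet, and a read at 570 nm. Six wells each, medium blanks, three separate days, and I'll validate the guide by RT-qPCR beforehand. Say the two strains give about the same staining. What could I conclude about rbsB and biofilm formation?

Very little, I'm afraid, because 100 μM anhydrotetracycline could flatten biofilm formation in both strains. That's roughly 45 μg/ml, a few hundred times the usual inducing dose of about 100 to 200 ng/ml. At that level it is antibacterial in its own right and damages membranes, so I'd expect badly impaired growth, possibly almost none. You can't count on RP4's tetracycline efflux pump to protect against it.

Normally I'd let an inducer or dCas9 burden go, since the non-targeting strain shares it. But if neither strain grows properly, both will stain near the blank whether or not rbsB matters. Matching the starting densities won't prevent that, and RT-qPCR would only show that the guide works.

Check whether you meant 100 nM or 100 ng/ml. Then titrate from about 0.1 to 1 μM and pick the lowest dose that gives good knockdown with normal growth. Read OD600 before rinsing, and include uninduced wells. If the control then stains well above the blank and the strains still match, you can say that this knockdown has no detectable effect on 24-hour biofilm biomass in LB.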